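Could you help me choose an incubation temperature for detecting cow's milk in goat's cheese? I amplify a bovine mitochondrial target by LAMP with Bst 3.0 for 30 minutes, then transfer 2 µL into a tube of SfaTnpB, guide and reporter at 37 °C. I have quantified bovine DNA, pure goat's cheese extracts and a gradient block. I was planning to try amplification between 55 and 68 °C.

Most people would start with a gradient across the normal LAMP range, and that is right here. Much cooler incubation becomes useful when a moderately heat-tolerant nuclease shares the tube during amplification, so that yield must be traded for cleavage activity. Your SfaTnpB meets the product afterwards, at 37 °C, and never experiences the gradient.

Go ahead with 55–68 °C, using about 1,000 bovine target copies per reaction and no-template controls at every setting. Follow amplification with an intercalating dye, and shortlist the temperatures giving early, reproducible curves with quiet controls. Repeat those with decreasing amounts of bovine DNA, leaving out the dye if it overlaps your reporter's channel, and carry each product through your usual detection step. Hold the transfer volume and reading time constant.

Adopt the temperature that consistently picks up the smallest input within your 30 minutes. Finally, confirm that pure goat's cheese stays negative and that spiked extracts agree with qPCR. Open amplified tubes well away from the setup bench, because carried-over product causes false positives.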